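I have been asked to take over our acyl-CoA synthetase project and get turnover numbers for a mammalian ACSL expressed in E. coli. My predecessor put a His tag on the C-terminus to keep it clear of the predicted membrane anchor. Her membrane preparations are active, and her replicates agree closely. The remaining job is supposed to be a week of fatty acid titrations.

I see why she avoided the anchor, but the other end has work to do. The C-terminal domain closes to complete the active site, and a tag probably hampers that. For human ACSL6, tagging there instead of at the N-terminus can mean around tenfold less activity per molecule. Tight replicates cannot tell me whether every molecule is slow, and neither can papers using the same design.

That makes cloning my first job. I need a start codon, His6, a short linker, the entire ACSL and an immediate stop. The anchor stays, because trimming it can change the kinetics too. I also need untagged and empty-vector membranes, plus hers, all from separate cultures.

I will measure monomer and dimer together with one anti-ACSL antibody. With Triton X-100 around 0.1 mM and conversion under 20%, I can fit background-subtracted rates per mole of enzyme to get turnover numbers.

The evidence is thin and other groups' findings vary, so I must check both tagged forms against the untagged one. If they differ, I will report the untagged numbers.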